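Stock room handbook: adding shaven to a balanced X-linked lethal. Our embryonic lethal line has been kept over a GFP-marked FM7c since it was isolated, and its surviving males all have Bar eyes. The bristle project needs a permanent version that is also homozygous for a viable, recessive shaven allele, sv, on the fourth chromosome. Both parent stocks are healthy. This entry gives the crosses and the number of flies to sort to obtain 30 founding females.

1. Read the balancer's full name, because it determines whether the stock is possible. The Tubby-marked FM7-A is an X;4 translocation whose essential X tip and rDNA ride on an unmarked fourth chromosome. Its males need that chromosome, so they cannot be homozygous for another fourth, and Mendelian ratios cannot be assumed. Our line has only ever been over FM7c, which is not implicated. Use the standard scheme.

2. Cross lethal/FM7c virgins to sv/sv males and keep the Bar virgin daughters. These are FM7c/+; sv/+, so they bring the balancer and marker together.

3. Backcross those daughters to sv/sv males and collect Bar, shaven sons. About half of the Bar sons should be shaven, since the X and fourth chromosomes assort independently. Keep this cross going, because you will need these males three times.

4. Mate some of them to lethal/FM7c virgins from the original line. Keep virgin daughters with the kidney-shaped eyes of Bar heterozygotes. Their balancer came from their father, so their other X carries the lethal, and all are sv/+.

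5. Cross these daughters to more FM7c/Y; sv/sv males. Select shaven virgins with kidney-shaped eyes, which are lethal/FM7c; sv/sv. Expect about half of the heterozygous Bar daughters to qualify. For 30 founders, plan to sort about 30/0.5 = 60 such daughters, with a spare vial to cover chance and ordinary losses.

6. Found the stock with these females and FM7c/Y; sv/sv males. Both parents are homozygous, so shaven is fixed from the start. The males are viable because FM7c carries its own X tip.

7. Inspect the next generation before filing the stock. Every fly should be shaven and the males should be Bar. Regular appearance of round-eyed males would suggest a nonvirgin mother or loss of the lethal. No change of balancer or extra pilot cross is needed.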